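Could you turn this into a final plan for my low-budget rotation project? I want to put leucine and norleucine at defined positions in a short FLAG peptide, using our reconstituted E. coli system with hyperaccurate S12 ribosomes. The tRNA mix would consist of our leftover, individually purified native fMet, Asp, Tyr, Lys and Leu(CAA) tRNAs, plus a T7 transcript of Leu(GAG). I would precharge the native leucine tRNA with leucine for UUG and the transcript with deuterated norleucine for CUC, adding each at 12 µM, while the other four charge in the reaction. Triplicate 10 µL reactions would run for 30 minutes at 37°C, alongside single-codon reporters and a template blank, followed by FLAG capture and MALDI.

Your codon assignment should hold at the ribosome. UUG and CUC differ at both the first and third positions, so cross-reading is unlikely, especially with hyperaccurate S12. The unmodified transcript may decode less efficiently, and both precharged tRNAs will gradually hydrolyse, but 120 pmol of each per reaction leaves room for a modest yield to show up by MALDI.

The larger risk comes after each tRNA gives up its amino acid. Both are substrates for LeuRS, which is present in standard reconstituted mixes and could also carry over from precharging. It could refill the GAG transcript with leucine, putting leucine at CUC through perfectly correct pairing that no ribosome would reject. Omitting free leucine would not fully prevent this, since hydrolysis of your Leu-tRNA supplies some. LeuRS can also edit norleucine off the transcript, including during precharging. You may already intend to exclude it, but if it is present I think mixed products are likely.

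Released norleucine could also reach the initiator tRNA through MetRS, although the usual excess of methionine should outcompete it. Deuteration separates norleucine from otherwise isobaric leucine, so your single-codon reporters, run with the full tRNA mix, should expose substitution at either codon.

For the final plan, charge the native tRNA with leucine and, separately, charge the transcript with deuterated norleucine using editing-defective LeuRS, unless your existing method is already known to load it. Keep LeuRS out of translation by extracting both preparations with acidic phenol, ethanol-precipitating them, and assembling the mix with MetRS, AspRS, TyrRS and LysRS as its only synthetases. Add each precharged tRNA last at 12 µM, and run your triplicates, reporters and blank for 30 minutes at 37°C before FLAG capture and MALDI. Success is the leucine mass from UUG, the deuterated mass from CUC, and the predicted mass from the combined template.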